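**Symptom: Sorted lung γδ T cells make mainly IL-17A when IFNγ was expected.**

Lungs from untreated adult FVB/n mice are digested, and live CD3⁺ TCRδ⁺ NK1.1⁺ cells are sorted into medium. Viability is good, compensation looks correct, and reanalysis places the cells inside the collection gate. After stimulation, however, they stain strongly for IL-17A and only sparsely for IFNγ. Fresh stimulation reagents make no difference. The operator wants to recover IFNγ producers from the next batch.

**Likely cause:** The gate assumes the C57BL/6J pattern, in which NK1.1 accompanies CD27 and an IFNγ bias. FVB/n shows the opposite association. Its NK1.1 is higher on CD27⁻, IL-17-biased cells, including Vγ6⁺ cells, the largest lung γδ subset. Clean reanalysis confirms only that the instrument collected what was requested.

**Remedy:** Delete the NK1.1 requirement. Within live, single CD45⁺ CD3⁺ TCRδ⁺ events, collect everything above a CD27 threshold set by a fluorescence-minus-one control. Send CD27⁻ events to a second tube. Combine lungs as necessary, because CD27⁺ cells are a minority of the roughly 5,000 γδ cells each yields.

**Changes to avoid:** Demanding both markers lowers recovery without proven benefit and may concentrate stray Vγ6⁺ cells. Switching to NKG2D again favors CD27⁻ cells.

**Verification:** Expect few CD3-bright, PD-1-high events in the new product. Compare IFNγ and IL-17A staining in samples from both tubes after three hours in PMA, ionomycin and brefeldin A. Separation will be incomplete. The reversal is not widely documented, so also inspect NK1.1 against CD27 locally, preferably with a C57BL/6J control.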